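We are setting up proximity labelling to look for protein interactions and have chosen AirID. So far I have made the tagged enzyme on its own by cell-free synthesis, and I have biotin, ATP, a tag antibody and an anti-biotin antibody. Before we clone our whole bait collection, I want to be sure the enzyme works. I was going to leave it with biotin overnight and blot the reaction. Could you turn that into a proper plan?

The most important change is to add a protein for the enzyme to label. BioID and TurboID biotinylate themselves, but unfused AirID gives no detectable band at its own size even when active. Your overnight reaction would look the same with good enzyme or dead enzyme.

1. Confirm expression with the tag antibody. AirID should run at roughly 35 kDa plus its tags.
2. Incubate the enzyme with biotin, ATP and an unbiotinylated protein bearing AviTag, the BirA acceptor peptide. Pick a protein clearly different from AirID in size. Include a no-enzyme control, and run a no-template synthesis reaction to reveal the extract's own biotinylated proteins.
3. Probe with anti-biotin and look at the substrate's position. An enzyme-dependent band there establishes catalysis. It does not yet establish proximity labelling, because wild-type BirA would produce it too.
4. Fuse AirID to one bait that has a known partner. Mix the fusion and partner for one hour at 26 °C, add biotin to 500 nM, and incubate for three hours with ATP present.
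5. In parallel, replace the fusion with unfused AirID in one tube, and replace the partner with a non-interacting protein in another. Add a binding mutant or inhibitor if you have one.
6. Blot again and look at the partner's position. Adjust the labelling time until that band is clear while the controls stay near background.

If the acceptor substrate is labelled but the partner is not, examine binding, fusion orientation and the partner's accessible lysines. If neither is labelled despite good expression, suspect the enzyme, biotin or ATP.

A band at the fusion's size is no cause for concern, since AirID–bait fusions can become biotinylated. The evidence on free AirID is limited, and more biotin or more sensitive detection might reveal a trace. An enzyme-only lane will show what happens under your conditions, but let the substrate and partner decide whether you start cloning.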